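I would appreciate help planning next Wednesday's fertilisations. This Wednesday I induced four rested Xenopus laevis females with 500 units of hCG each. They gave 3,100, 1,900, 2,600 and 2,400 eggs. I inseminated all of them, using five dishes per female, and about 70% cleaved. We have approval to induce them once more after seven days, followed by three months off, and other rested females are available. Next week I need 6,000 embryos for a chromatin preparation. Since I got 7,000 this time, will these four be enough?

Probably not. They should lay about as many eggs again, but budget for only around 4,500 embryos. The ovary carries oocytes at every stage, so a week-old ovulation does not appreciably limit the next clutch. The likelier weakness is the proportion that fertilises.

1. Write down each frog's egg count, N, alongside her own cleavage proportion, p. A sample of about 200 eggs is enough for scoring.

2. Keep N as it is and multiply p by 0.65. Overall, that means 10,000 eggs cleaving at 0.65 × 0.70 = 0.455, or about 4,550 embryos.

3. Calculate the eggs required as the embryo target divided by 0.65 × p. From re-induced frogs alone, you would need 6,000 / 0.455, or about 13,200.

4. Add females, because you already use every egg and extra dishes alone will not help. You are about 1,450 embryos short. A rested female needs no discount and, on your averages, gives 2,500 × 0.70 = 1,750. One would just cover the gap, but I would induce two because clutches are so variable. Prepare five dishes for each of the six.

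5. Keep every clutch separate so that you can discard one that fails. Score the earliest dishes as soon as they cleave, and fertilise any further eggs laid if you are short.

6. Use the same sperm preparation for both groups. If the rested frogs also do badly, suspect the sperm or the conditions before blaming re-induction.

I am more confident about the egg count than about the cleavage drop. The 0.65 is a cautious allowance, and applying it to a rate as good as 70% is an extrapolation. Once you have several cycles, use your mean second-week cleavage divided by your mean first-week cleavage.

Finally, check that your approval covers the added animals. A second ovulation brings further temporary stress, so give the original four their full rest.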